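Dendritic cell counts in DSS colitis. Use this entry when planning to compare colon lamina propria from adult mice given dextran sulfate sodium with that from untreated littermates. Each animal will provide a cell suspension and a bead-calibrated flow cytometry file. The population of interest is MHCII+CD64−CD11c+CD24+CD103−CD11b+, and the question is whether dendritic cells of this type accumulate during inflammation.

1. Stain a few samples from each group for CD14 and CD26 together, with a CD26 isotype control. In healthy colon digested with Liberase, this gate includes CD14+CD26+ dendritic cells (DCs) and CD14+CD26− macrophages. The pattern is not established for inflamed colon or other digests, so check yours.
2. Keep CD14 out of the dump channel, because excluding it discards those DCs.
3. From live MHCII+ cells, exclude Ly6C+, CD64+ and CD88+ cells. This leaves the atypical macrophages behind, as they lack CD64 and CD88.
4. Gate CD11c+CD24+, then CD103−CD11b+, and plot CD14 against CD26 to reveal them. Match regions between mice, since composition varies along the colon.
5. Before naming CD14+ subsets in colitis, check that the CD26− cells are vacuolated and engulf more apoptotic cells, and that only the CD26+ subset induces Th17 cells in OT-II cultures with peptide and TGFβ.
6. Keep the usual gate for a condition only if it holds negligible CD14+ cells while conventional macrophages stain well for CD14. Otherwise, count CD14−CD26+, CD14+CD26+ and CD14+CD26− cells separately in each mouse.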